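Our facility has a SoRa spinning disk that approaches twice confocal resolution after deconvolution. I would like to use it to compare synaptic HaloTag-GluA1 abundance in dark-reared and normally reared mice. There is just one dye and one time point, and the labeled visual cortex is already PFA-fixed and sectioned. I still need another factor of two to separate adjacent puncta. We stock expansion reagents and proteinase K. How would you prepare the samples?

A HaloTag dye reports abundance only as long as the protein carrying it remains in the sample. Proteinase K or hot SDS can break that connection to the gel, whichever microscope you use, so I would use neither.

Give the sections an hour in 0.033 mg/ml acryloyl-X in PBS. Next, rock them on ice for half an hour in PBS with acrylamide (2.7 M), sodium acrylate (0.2 M), bis-acrylamide (0.2 mg/ml), APS and TEMED (2 mg/ml each), and 4-hydroxy-TEMPO (20 µg/ml). Gel them for an hour at 37°C, trim, and pass them through three 1-hour baths of pure water. They should settle near double size, which PBS would reduce.

Water expansion has not worked equally well everywhere, so begin with a single section. Image it before and after to assess scale, damage and summed fluorescence minus background. Expect roughly eightfold dilution, and confirm that your camera still detects the faint puncta. Then image both groups with identical settings and compare integrated signal per synapse.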